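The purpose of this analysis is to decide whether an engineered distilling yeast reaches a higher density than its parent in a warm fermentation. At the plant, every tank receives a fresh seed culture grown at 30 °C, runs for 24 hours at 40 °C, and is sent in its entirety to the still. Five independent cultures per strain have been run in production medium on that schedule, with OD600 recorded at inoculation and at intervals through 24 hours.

The standard analysis compares strains over a single batch after the temperature shift, and its weakness is that it can miss a benefit to sustained growth. Such a benefit may emerge only after a day or two, possibly as material made at 30 °C is diluted. Detecting it requires about seven daily restarts at OD600 0.1 and a comparison of the stabilised densities.

At this plant, however, every batch begins with fresh 30 °C seed and ends after 24 hours. The first hot batch is the whole process, and a later advantage would never be realised. We will therefore use the standard analysis without passaging.

The primary outcome will be OD600 at 24 hours, with each independent culture contributing one value. We will confirm that starting densities were matched, plot all ten curves, and compare the strains using a two-sided Welch's t-test at the 0.05 level. We will report the difference in means with its 95% confidence interval. The conclusion will apply to one 24-hour batch at 40 °C from fresh seed.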